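A fly neurobiologist would naturally assume that a branch without the vesicle marker syt::GFP sends no signals. Yet in peptide-releasing neurons, such branches can make output synapses. The marker probably travels mostly with peptide vesicles and misses the small ones holding classical transmitters.

A genome analyst might similarly take excess sequencing reads over exons alone to mean that an extra gene copy has no introns. But the introns may be there, too changed for short reads to align. Both have mistaken the limits of recognition for the limits of what exists. Now consider a routine screen.

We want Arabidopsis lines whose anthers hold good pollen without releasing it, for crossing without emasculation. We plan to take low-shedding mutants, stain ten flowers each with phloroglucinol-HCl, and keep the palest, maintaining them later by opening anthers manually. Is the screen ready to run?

Again, one selective signal represents a whole class, so unfamiliar members will register as nothing. The stain is our marker, and it favours coniferaldehyde residues. Lignin short of those corresponds to the unlabelled vesicles or the unaligned introns. We could overestimate lignin loss and select plants whose walls work perfectly well.

What the analogies can't tell you is where the pollen went. Nearly unstained anthers can keep their lignin autofluorescence and open punctually, while most grains abort. We don't know how common that is, but such a line would defeat our purpose.

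So the screen needs changing. Pallor doesn't make a line even a likely dehiscence mutant, with or without genetic rescue. For three plants per candidate, alongside wild type, section stages 11 to 13 and treat intact anthers with Alexander stain. Keep lines whose stomium remains closed at stage 13 around purple grains, and confirm that those grains germinate.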